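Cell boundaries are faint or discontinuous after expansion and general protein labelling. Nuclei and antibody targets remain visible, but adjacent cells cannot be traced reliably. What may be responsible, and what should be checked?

The likeliest explanation is a lack of boundary contrast. General protein stains usually report protein density, and detergents and denaturation remove most membrane lipid, so two touching cytoplasms can merge even in a good preparation. Visible nuclei and antibody targets do not prove that the cell edges survived, however, so look at the protein channel itself.

If the interiors are bright and detailed, add a boundary marker. Cadherin, beta-catenin or sodium potassium ATPase antibodies suit many animal tissues and can be tried on an existing denatured gel. Wheat germ agglutinin at 5 to 10 µg/mL is an alternative where glycans survive. For a continuous membrane outline in new samples, use an anchorable probe such as mCLING before embedding. In Plasmodium-infected red cells, diluting DyLight 488 NHS ester to 10 µg/mL in PBS with 3% BSA brings out cell and nuclear outlines, whereas plain PBS favours dense organelles. This may not carry over to other samples or dyes, so compare both diluents on spare unstained pieces first.

If the whole channel is dim, suspect hydrolysed dye or competing amines. Restain an offcut with fresh NHS ester at 10 to 20 µg/mL for two hours in PBS or 100 mM bicarbonate at pH 8.3, without Tris or glycine. Compare any blocking protein with the original protocol, since it consumes dye but may be there to improve boundary contrast.

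If the cytoplasm looks ragged or empty, suspect poor fixation, weak anchoring or excessive digestion. Use fresh anchoring reagent, minimise permeabilisation, and try 4% formaldehyde with 0.1% glutaraldehyde, checking that the epitopes tolerate it. Shorten any proteinase K step or switch to heat and SDS denaturation. Actual cracks between cells suggest incomplete homogenisation, which needs longer treatment instead.

If boundaries fade mainly with depth, use a water immersion objective and place the sample side against the coverslip. Inspect single optical sections, because projections hide thin edges.

The quickest comparison is to split one gel into an unchanged piece, a freshly restained piece and a piece with a boundary marker, then image them at identical settings. A continuous marker outline means the cell edges survived. If tracing remains ambiguous, segment from that marker using nuclei as seeds, and exclude unresolved contacts.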